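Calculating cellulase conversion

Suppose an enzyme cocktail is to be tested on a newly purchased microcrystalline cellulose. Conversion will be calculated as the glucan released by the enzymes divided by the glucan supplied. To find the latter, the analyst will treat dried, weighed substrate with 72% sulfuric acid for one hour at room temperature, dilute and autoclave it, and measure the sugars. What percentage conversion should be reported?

The answer depends on the denominator. If acid leaves substrate undissolved, the glucan supplied is underestimated and conversion is overstated. Normalising the sugars merely hides the failure. A one-hour swell suffices for Avicel PH-101 but leaves residue from Emcocel HD90. That evidence covers one batch, so a new substrate must be tested.

Hydrolyse it in triplicate beside Avicel, centrifuge, and inspect for a pellet. Calculate recovery as (0.90 × hexose mass + 0.88 × pentose mass) ÷ dry mass. If there is no pellet and recovery matches the control within replicate scatter, use that glucan value.

Otherwise, rule out moisture, lignin, extractives and sugar degradation. Then ball-mill an analytical portion and swell it for four hours at room temperature. This combination recovers considerably more glucose from Emcocel, although about 6–7% of its mass remains unexplained.

If glucose rises and the other sugars hold, use the new glucan value. Report conversion as 100 × 0.90 × enzymatically released glucose ÷ glucan supplied, and state any shortfall in the substrate analysis beside it.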